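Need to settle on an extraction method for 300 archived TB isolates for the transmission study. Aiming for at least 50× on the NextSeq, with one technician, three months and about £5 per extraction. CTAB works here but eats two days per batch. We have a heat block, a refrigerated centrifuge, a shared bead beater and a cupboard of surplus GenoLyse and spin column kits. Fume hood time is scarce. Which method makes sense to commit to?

I'd use your surplus GenoLyse, subject to a pilot. It needs no hood or beater and should cost under £5. Although alkali denatures DNA, the purified extracts can sequence as well as CTAB's with Illumina DNA Prep. Failure rates are uncertain, so check on your isolates.

- Heat-kill a generous loopful in TE using your validated procedure before it leaves containment. Pellet, saline-wash and DNase-treat any broth cultures before lysis.
- Follow the kit, extending the 95°C step to 10 minutes, then spin at 21,000 × g for 10 minutes.
- Mix 190 µL of supernatant with 19 µL of 3 M sodium acetate and 1 mL of cold absolute ethanol. Hold at −20°C for an hour, spin for 10 minutes at 4°C, wash with 70% ethanol, dry and dissolve in 20 µL of water. Clean with an equal volume of AMPure XP.
- Quantify by Qubit, aiming for 100 ng, although DNA Prep accepts much less. Allow about 1.5 million 2 × 150 read pairs per isolate to clear 50×.

If the pilot disappoints, bead beat in 500 µL with 0.1 mm zirconia or silica beads in screw-cap tubes (three 40-second bursts at 6 m/s, cooling between). Spin, then purify the supernatant with an equal volume of SPRI beads or your columns, if they are genomic DNA kits. Keep CTAB for stubborn repeats.

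Sequence a pilot of 12, including scanty isolates and some with existing CTAB extracts, comparing mapping, depth and SNP calls. Then run two batches of 24 a week with a blank in each. Start any subcultures now, as regrowth is likelier than extraction to threaten your deadline.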